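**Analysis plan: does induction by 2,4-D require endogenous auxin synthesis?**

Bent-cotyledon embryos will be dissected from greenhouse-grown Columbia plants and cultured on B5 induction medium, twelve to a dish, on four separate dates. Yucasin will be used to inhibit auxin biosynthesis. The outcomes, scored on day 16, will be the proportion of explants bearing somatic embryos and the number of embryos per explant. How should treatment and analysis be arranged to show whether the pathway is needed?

**Rationale.** A simple comparison of yucasin and solvent from dissection would not answer the question. These explants all die when plated directly on yucasin, and the resulting zero resembles a complete block of embryogenesis. After one day without the inhibitor, they survive well enough to assay. The early start is the probable cause of death, although an excessive dose or toxic stock is also possible.

**Allocation.** The first batch will be divided among three arms: yucasin from day 0, the same concentration from day 1, and matched solvent (0.1% DMSO) throughout. The base medium will be B5 with 4.5 µM 2,4-D, on which the delayed arm will spend its first day without yucasin. Every arm will be moved to new dishes on day 1.

**Records.** For each dish we will record the number plated, the number alive on day 7, the number alive and growing on day 16, and both embryo outcomes.

**Survival analysis.** Survival, calculated as living explants divided by explants plated, will be examined first and will set the schedule for later batches. Death confined to the day 0 arm will lead us to adopt the preculture. Death in both yucasin arms will prompt a repeat with a reduced dose or newly made stock. Death in all arms will prompt a review of handling, medium and solvent. Survival in all arms will mean that preculture is unnecessary at this concentration.

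**Embryo analysis.** Surviving treated arms will be compared with the solvent arm from the same date, with survival reported alongside. An arm that died or lacks survival records will be reported as inconclusive and repeated with both start times.

**Decision rule.** We will conclude that yucasin reduces embryo formation only if living, growing treated explants yield fewer somatic embryos than their matched controls.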